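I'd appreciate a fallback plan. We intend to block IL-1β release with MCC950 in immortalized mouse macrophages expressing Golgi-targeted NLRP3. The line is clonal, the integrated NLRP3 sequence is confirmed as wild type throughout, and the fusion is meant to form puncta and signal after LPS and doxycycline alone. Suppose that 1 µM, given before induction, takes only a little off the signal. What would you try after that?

A mutation in the drug's binding site is what most colleagues would suggest, but your sequencing excludes it.

The more telling detail is that an added domain gathers the protein tightly enough to activate it. Some drugs need a particular posture of their target as well as the right residues. If being gathered pushes the target out of that posture, inhibition can fade with every residue intact.

MCC950 works on the closed posture of NACHT, and your Golgi puncta probably relax it, though the evidence is indirect and comes from few constructs. Expect any inhibition to stay mild as you raise the dose. It would be easy to conclude that most of the IL-1β arises without NACHT, and to go hunting for another pathway.

Clustering that removes the need for a trigger can itself confer MCC950 resistance, however early you dose, while leaving NLRP3 dependent on NACHT and open to other inhibitors. I would therefore change mechanism next. Titrate the covalent inhibitors oridonin, at 0.5–2.5 µM, and RRx-001, at 0.1–0.5 µM, along with CY-09, which reportedly targets the ATP site, at 1.5–6 µM. Add them 30 minutes before LPS and doxycycline, and collect supernatants about 11 hours on. Keep an MCC950 series, with R258W cells to show that it works on this schedule, and disregard doses of anything that inhibits a trimerized pyrin domain. If the alternatives suppress your fusion, finish with a Walker A mutant, which should lose activity if the signal runs through NACHT.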